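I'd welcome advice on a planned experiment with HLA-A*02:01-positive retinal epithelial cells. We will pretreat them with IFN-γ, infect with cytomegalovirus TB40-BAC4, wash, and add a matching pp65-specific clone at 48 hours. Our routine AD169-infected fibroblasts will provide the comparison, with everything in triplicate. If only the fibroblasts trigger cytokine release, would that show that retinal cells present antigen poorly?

Your standard for normal presentation is a single laboratory-adapted stock. Whatever such a stock has gained or lost is easily assigned to the biology under study. In some fly cell lines, slow nuclear entry of clock proteins resembles a timer, yet probably owes something to a shortage of import machinery.

AD169 brings in a great deal of pp65, which is probably displayed before evasion gets going. Only your fibroblasts receive that advantage, so you could blame the retinal cells for a difference between viruses.

Even in fibroblasts, TB40-BAC4 can yield no HLA-A*02:01-restricted pp65 response on your schedule, despite IFN-γ and despite lacking the evasion genes US2, US3 and US6. Not every laboratory sees a loss, and in epithelium it is only a suspicion. Add TB40-BAC4-infected fibroblasts, stain both cell types for IE-1 to compare infection, and give each uninfected and peptide-loaded controls. If both are silent with TB40-BAC4, pilot earlier addition, dose and effectors in turn, then compare cell types under conditions where that virus gives a signal.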